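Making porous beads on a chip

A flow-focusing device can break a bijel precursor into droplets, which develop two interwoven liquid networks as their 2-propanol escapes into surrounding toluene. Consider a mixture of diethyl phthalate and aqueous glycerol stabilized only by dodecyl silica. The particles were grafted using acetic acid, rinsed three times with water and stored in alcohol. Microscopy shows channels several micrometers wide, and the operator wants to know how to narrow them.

Silica carries the influence of its last aqueous bath into alcohol. Here, rinsing leaves that bath around pH 3. Titrate the aqueous particles to pH 7–8 with 0.1 M NaOH, and only then exchange them twice into 2-propanol. Greater ionization can shrink domains by about an order of magnitude. Keeping the charge low to speed adsorption therefore leads the wrong way, and contact angles change too little to warn you. This pH range was established for fibers, so confirm it in beads by imaging their cores at several pH and grafting levels.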